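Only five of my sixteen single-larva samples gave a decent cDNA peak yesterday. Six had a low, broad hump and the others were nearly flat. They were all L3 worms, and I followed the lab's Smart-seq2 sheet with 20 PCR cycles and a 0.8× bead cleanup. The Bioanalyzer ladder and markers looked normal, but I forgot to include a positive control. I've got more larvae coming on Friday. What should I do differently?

My best bet is inconsistent lysis, with RNA degrading before reverse transcription. The L3 cuticle resists the standard Smart-seq2 detergent buffer, and five successes suggest that your reagents work. Low, broad humps suggest degradation, while flat traces suggest an unopened worm, a missed transfer or cleanup loss.

1. Rinse each larva, transfer it in minimal liquid and confirm under the microscope that it is in the tube.
2. Skip any warm proteinase K incubation, which can degrade RNA, probably because nucleases stay active during slow lysis. Bead-mill immediately in 350 µl RLT with 1% beta-mercaptoethanol (try a 5 mm steel bead, twice for 2 minutes at 20 to 30 Hz). Spin, then purify on a micro column or RNA beads, eluting in minimal volume. Alternatively, cut each worm in cold lysis buffer and freeze immediately on dry ice.
3. Include 100 pg of good total RNA in duplicate, plus a blank.
4. Keep 20 cycles and 0.8× beads, since extra cycles won't repair degraded RNA. Mix the beads well, use fresh 80% ethanol and avoid overdrying.

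Recovery from single L3s is uncertain, so before Friday, try the controls and a few spare worms with each lysis method and compare cDNA sizes. If only the worms fail, the problem is collection, lysis or purification. If controls also fail, replace the template-switching oligo and check the reverse transcriptase and cleanup.

Should both methods lose too much, a worm-specific proteinase K protocol can still give usable libraries, though check for 3′ bias. Add fresh RNase inhibitor after heat inactivation. Freeze spare larvae on Friday so that you can repeat.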